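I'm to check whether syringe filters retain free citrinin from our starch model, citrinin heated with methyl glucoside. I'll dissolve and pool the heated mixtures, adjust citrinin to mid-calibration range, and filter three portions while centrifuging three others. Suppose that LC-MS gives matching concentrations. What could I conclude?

There's a surrogate here, and surrogates mislead when their chemistry is credited to the original. This one destroys citrinin, nobody knows how, while yielding almost no detectable conjugate. A binding question would call for heated starch, α-amylase and a search for ions lacking water and CO₂, such as m/z 369.154.

But my portions are split from one pool after heating. Whatever the glucoside consumes is equally gone from all six, and enough toxin is present to measure, so the reaction can't create or hide a filter loss.

I'll run it as written. Agreement would mean that, within my precision, filtering these extracts loses no more citrinin than centrifuging them.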